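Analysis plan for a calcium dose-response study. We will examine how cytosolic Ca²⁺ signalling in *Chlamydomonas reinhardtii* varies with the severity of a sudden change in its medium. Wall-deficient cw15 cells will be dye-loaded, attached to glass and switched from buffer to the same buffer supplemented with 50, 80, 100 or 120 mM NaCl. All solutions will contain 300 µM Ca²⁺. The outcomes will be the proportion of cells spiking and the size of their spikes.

Strain choice would undermine this study if the stimulus were near-pure water. Under that hypo-osmotic shock, cw15 and CC3395 have no detectable spikes, and walled CC1021 or CC125 is the appropriate material. Every treatment here, however, adds NaCl in the presence of external Ca²⁺. Across 50-120 mM, cw15 gives graded responses, and it spikes at much lower salt concentrations than CC1021. It therefore suits the question, and the analysis will follow the ordinary course.

1. We will record dextran-conjugated Oregon Green BAPTA and Texas Red from each cell body at 200-300 ms per frame, starting before the switch to establish a baseline.
2. Each chamber will receive one concentration. Flow rate and recording length will be identical throughout, and separate chambers will receive unsupplemented buffer as controls.
3. We will subtract background from both channels, divide green by red and smooth all traces in the same way. Percentage change will be calculated as 100 × (R − R₀)/R₀, where R is the smoothed ratio and R₀ is its baseline.
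4. Recordings must have noise low enough to resolve small spikes, with a signal-to-noise ratio of at least 10. Cells that detach or leave focus will be excluded, and exclusions will be listed by treatment.
5. An event will be defined in advance as an increase greater than 3% sustained for at least two frames. Cells with usable recordings and no events will remain in the denominator.
6. For each concentration, we will report the responding fraction and the peak amplitude among responders. Both will be plotted against NaCl concentration beside the controls, with independent cultures as replicates.

No preliminary comparison with a walled strain is needed. We will run the full concentration series in cw15.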